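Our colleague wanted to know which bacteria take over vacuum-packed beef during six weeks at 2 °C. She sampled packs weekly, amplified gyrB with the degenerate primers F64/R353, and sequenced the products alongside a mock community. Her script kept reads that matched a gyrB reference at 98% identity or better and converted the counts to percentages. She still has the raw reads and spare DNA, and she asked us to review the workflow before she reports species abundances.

The script needs one major change: it should count parE reads as well. These primers also amplify this paralogue of gyrB in Firmicutes, and it is often the main product. It supplies roughly 70–95% of reads from Carnobacteriaceae, 60–90% from Leuconostocaceae and 80% from Brochothrix, but only about 30% from Lactobacillus sakei and none from Proteobacteria. Those shares imply that her filter cuts Carnobacterium counts about 3- to 20-fold while barely touching L. sakei. Her beef will look richer in L. sakei and Proteobacteria than it is.

She should return to the raw reads and proceed as follows.

1. Collect both genes from several genomes of each expected species, trim them to the amplicon, and label them by gene and species.
2. Assign reads against both genes together, setting cutoffs from the distances within and between reference species. Strains of one species may share only 94–95% gyrB identity, so 98% can reject true members.
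3. Compute each abundance as (the species' gyrB + parE reads) / (all gyrB + parE reads in the sample). Do not halve anything. Summing may look like double counting, but it does not tend to inflate species dominated by parE.
4. Compute parE / (gyrB + parE) for each species in each pack. This should be fairly steady, so investigate swings well beyond 10–15 percentage points for low counts or misassignment.
5. Keep the genes apart when counting lineages, since one strain can yield a variant of each.
6. Check the mock community, and run genus-level 16S or species-specific qPCR on some packs. For qPCR, multiply each proportion by total bacterial load, regress against the qPCR estimate on log scales, and inspect residuals by species.

The results remain semiquantitative. Brochothrix and Leuconostoc can still come out far too low, Lactococcus too high, and unfamiliar genera can be missed. If she changes primers or PCR conditions, she should remeasure the shares.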